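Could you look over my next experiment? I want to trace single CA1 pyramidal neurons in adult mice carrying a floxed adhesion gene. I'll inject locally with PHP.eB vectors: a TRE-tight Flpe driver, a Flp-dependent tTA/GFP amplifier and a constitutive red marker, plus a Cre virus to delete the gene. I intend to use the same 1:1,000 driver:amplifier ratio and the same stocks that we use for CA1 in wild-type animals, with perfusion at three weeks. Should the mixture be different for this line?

Your usual ratio is appropriate. The driver needs retitrating when you move to a different region or change something such as the capsid or the driver's recombinase. Purkinje cells, for example, take about 1:30 to be as sparse as CA1 is with 30–300 times less driver. You are staying in CA1 with the same labelling vectors and timing, and Cre does not operate the Flp-dependent switch. Expect up to roughly a tenth of infected cells to turn green. Keep the final driver and amplifier doses unchanged when adding Cre, count against red as usual, and proceed at 1:1,000.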